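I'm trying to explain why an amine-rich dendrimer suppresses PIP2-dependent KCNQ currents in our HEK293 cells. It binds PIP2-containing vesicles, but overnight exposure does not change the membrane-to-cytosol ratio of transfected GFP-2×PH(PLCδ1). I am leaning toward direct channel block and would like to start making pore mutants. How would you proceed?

Your imaging leaves the lipid explanation open. A tandem PH domain grips PIP2 strongly and may resist a competitor that readily deprives a channel of it. Give the dendrimer a smaller pool to compete for before you make mutants.

Put a modestly active PIP2-consuming enzyme, for example a weak 5-phosphatase, under doxycycline control, and prepare a catalytically dead counterpart. Find a dose that places the reporter ratio between its resting and fully cytosolic values. If the reporter leaves the membrane altogether, use less inducer or a weaker construct.

Then measure both lines with vehicle and dendrimer, matching reporter brightness and repeating on at least three days. A larger dendrimer-induced fall with the working enzyme supports reduced PIP2 availability. In cells without reporter, also ask whether enzyme expression and dendrimer, each tolerated alone, together slow proliferation.

This strategy comes from one binder in yeast, and shielding by the probe is unproven, so check your system with a known cell-permeant PIP2 binder. If the assays agree and the dendrimer leaves total PIP2 unchanged, sequestration becomes a strong candidate.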